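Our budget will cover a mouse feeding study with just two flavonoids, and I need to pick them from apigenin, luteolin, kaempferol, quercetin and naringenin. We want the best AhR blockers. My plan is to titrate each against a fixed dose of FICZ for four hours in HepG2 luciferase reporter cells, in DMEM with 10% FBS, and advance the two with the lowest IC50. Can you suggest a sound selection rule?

Your selection needs a stable baseline first. DMEM without serum can itself push a HepG2 AhR reporter, in one line anyway, to around 200–300 times its PBS level, even after storage in darkness. FBS at 10% removes an unpredictable fraction. Your curves could therefore mix inhibition of FICZ with inhibition of a background that changes between runs.

Do the four-hour titrations in 100% adult human serum and, separately, in PBS free of calcium and magnesium. Both lower the background. Establish a clear, submaximal FICZ response in each, since an agonist may be much weaker in PBS. Include triplicate vehicle, FICZ-only, flavonoid-only and combination wells, and check viability and direct luciferase inhibition.

Within each fluid, calculate percent inhibition as 100 × (FICZ alone − combination) / (FICZ alone − vehicle), then fit the IC50.

Agonist rankings can invert between these fluids, so test whether your blockers' order holds. Spend the mouse budget on the two that inhibit best across both fluids and also reduce FICZ-induced CYP1A1 mRNA.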